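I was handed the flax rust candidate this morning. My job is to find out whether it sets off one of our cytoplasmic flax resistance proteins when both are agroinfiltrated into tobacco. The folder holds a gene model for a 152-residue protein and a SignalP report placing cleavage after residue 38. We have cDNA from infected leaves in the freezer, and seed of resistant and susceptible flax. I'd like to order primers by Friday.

My first instinct is to clone residues 39 to 152, but 38 is long for a signal peptide. If the program has overshot, I could delete something needed for stability or recognition, and even four residues can separate strong necrosis from nothing. I can't rely on the intact protein alone either, since some effectors are recognised only with the signal peptide removed. I need several versions from the start.

First I'll amplify the complete spliced coding sequence from cDNA, native start through stop, so that every shorter version is only a PCR away.

Next I'll run PrediSi. Disagreement would be another warning, although anything beyond about 30 residues is already doubtful.

I'll make the full-length protein and deletions of 20, 26, 32 and 38 residues, adding PrediSi's site if it differs. Deleting k residues means placing a start codon before coding nucleotide 3k + 1, so my truncations begin at nucleotides 61, 79, 97 and 115. All run through the native stop. If time gets short, the full-length version and the 20-residue deletion come first.

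Everything goes into one vector. I'll infiltrate each construct with and without the resistance gene, next to a pair known to give necrosis.

How will I read the leaves? Repeatable necrosis that requires the resistance gene counts, even if only one version gives it. If full length beats the 38-residue deletion, I'll suspect that I cut too far. If nothing responds, I'll try the resistant and susceptible flax, where a weak reaction might show.

I must keep the write-up modest. These lengths are starting points drawn from very few effectors, and an active deletion won't tell me where the fungus really cleaves the protein.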